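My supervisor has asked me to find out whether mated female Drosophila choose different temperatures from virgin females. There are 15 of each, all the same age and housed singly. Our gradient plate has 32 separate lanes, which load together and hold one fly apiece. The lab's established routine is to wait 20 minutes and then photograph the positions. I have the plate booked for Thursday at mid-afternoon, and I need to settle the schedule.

My first question is whether those 20 minutes cost me anything. They would if the flies had to take turns on one runway. Thirty trials would then last over ten hours, and because preference climbs through the light period, the last flies would read warmer. In that case I would take a single reading at three minutes, by which time a lone fly has generally settled, to fit everyone into about two hours.

But I have 32 lanes and 30 flies. Nobody queues, and every fly is measured at the same moment of its day. Shortening the run would save 17 minutes in total and leave the comparison no fairer, so I will follow the established routine.

I will let the gradient equilibrate, check the lane temperatures with a contact probe, and alternate mated and virgin females across the plate. After 20 minutes I will take the photograph and convert each position to a temperature. Then I will compare the two groups, with each fly contributing one value.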